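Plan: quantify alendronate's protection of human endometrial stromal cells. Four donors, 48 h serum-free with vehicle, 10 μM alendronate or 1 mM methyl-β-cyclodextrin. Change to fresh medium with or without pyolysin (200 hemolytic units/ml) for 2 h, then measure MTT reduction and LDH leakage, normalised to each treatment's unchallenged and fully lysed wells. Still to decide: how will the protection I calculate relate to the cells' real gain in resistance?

Let's start with what we measure. LDH reports escape of a large protein through damaged membranes, and MTT reports the reducing activity left in the cells. If alendronate gave no protection, treated and vehicle cells would lose the same fraction of MTT signal and release the same fraction of LDH.

Could we get a difference because the drug neutralises pyolysin? We change the medium before challenge, so only carryover meets the toxin. Leaving roughly 1 to 5% behind gives 0.1 to 0.5 μM alendronate, a small, highly polar molecule with no obvious way to bind pyolysin that tightly. Residual cyclodextrin, at roughly 10 to 50 μM, could carry a little cholesterol, but that is probably minor beside two days of extraction from the membranes. A rinse would reduce it further.

Could the drugs alter the signal themselves? They may change cell number, LDH content or MTT handling over 48 hours, but each treatment has its own unchallenged and fully lysed references, so these effects largely divide out. Only substantial cell loss would undermine the comparison, and we would see it in the raw reference values.

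So the protection we calculate should track a real gain in cellular resistance, appearing as higher retained MTT and lower fractional LDH release together. We should report it as damage prevented at 200 hemolytic units/ml over two hours. Because killing is sigmoidal with dose, it is not a fold increase in the toxin dose tolerated, which would require a pyolysin titration.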